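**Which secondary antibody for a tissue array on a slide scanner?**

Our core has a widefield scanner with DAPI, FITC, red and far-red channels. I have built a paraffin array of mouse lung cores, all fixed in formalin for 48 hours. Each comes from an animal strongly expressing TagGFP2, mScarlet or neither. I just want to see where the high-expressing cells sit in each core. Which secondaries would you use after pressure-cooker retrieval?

Scan an unstained section before you choose. Your scanner is a widefield microscope, and both proteins can remain visible in paraffin sections when cells contain plenty of them. The pressure cooker could wipe out that signal and commit you to two days of staining.

Set the next sections aside. Briefly melt the wax at around 60°C, give the slide two 3-minute xylene baths, then rehydrate in 95% ethanol, 75% ethanol and distilled water for about 3 minutes apiece. Apply a water-based antifade containing DAPI, focus on the nuclei and scan right away.

Turn off automatic exposure, and fix each channel just short of saturating the brightest cells. Your reporter-free cores show the background. Trust cell-shaped signal well above the same structures in those cores, and suspect autofluorescence in anything both green and red.

This hasn't worked in every lab, and high expression is no guarantee, so test it by immunostaining the next section and comparing known positive cores. You will also need antibodies for blank cores, borderline ones or counts that include dim cells.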